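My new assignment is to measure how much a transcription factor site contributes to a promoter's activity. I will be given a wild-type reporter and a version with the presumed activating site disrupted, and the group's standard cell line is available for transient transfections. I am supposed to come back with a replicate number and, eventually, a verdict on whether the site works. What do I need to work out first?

I cannot choose a replicate number until I know whether these cells show the effect. Disrupting an activating C/EBPβ site in HPV18 or HPV33 reduces reporter activity about fourfold in HeLa, yet leaves it almost untouched in C33A, perhaps because C33A is short of the remodelling enzymes BRM and BRG1. My site could behave quite differently, so I should neither borrow that effect size nor take our standard line on trust.

First, I will find a comparison cell type, ideally one where disrupting a known activating site for my factor lowers activity. I will add relevant primary cells if I can get them.

Second, I will ask for that known mutant and its wild-type partner as a positive control. I am tempted just to overexpress the factor, but the LAP form of C/EBPβ stimulates the HPV33 promoter even in C33A, so such a response would not qualify my host. Nor would an effect at some other site, since removing a repressive HPV33 site still raises activity in those cells.

Third, I will run the constructs in both hosts side by side, in about three independent transfections. What one lab sees here is not always what another sees, and I need to check the cultures in our own incubator.

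Fourth, I will normalise each well to a co-transfected control and divide mutant by wild type within each host. Raw brightness across lines would not tell me what the site contributes.

Fifth, I will use the size and scatter of those log ratios for the power calculation. If both hosts are flat and the positive control is too, I will look for better cells before giving a verdict.

If our standard line shows a drop, I will keep it and plan around that drop. If only the comparison cells show one, I will do the main experiment in them and report a site whose function depends on cell type.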